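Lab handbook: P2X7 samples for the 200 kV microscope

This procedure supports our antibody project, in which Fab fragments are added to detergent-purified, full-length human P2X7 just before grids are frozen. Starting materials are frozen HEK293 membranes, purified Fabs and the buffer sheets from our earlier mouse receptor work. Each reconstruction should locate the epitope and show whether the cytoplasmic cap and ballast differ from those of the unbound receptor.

Maps of these complexes average particles whose condition depends on the initial extraction. Human P2X7 needs more cholesteryl hemisuccinate (CHS) than the 8 mM used for mouse. With too little, the extracellular and transmembrane domains reconstruct while the cytoplasmic domains fade, which could be mistaken for a Fab effect.

1. Homogenize in 50 mM Tris pH 8.0, 150 mM NaCl and 15% glycerol to disperse the membranes.
2. **Extract in 40 mM dodecyl maltoside (DDM) with 17 mM CHS.** Prepare and sonicate your own stock, because standard premixes contain too little sterol.
3. Mix for 90 minutes, then remove insoluble material at 186,000 × g for one hour, both at 4 °C.
4. Affinity-purify in Tris-buffered saline, 5% glycerol, 1 mM DDM and 0.2 mM CHS. Gel-filter in 20 mM HEPES pH 7.0, 100 mM NaCl and 0.5 mM DDM. The increase applies only to extraction.
5. Classify early particles in 3D, with and without Fab, and record the fraction showing cytoplasmic density, because 17 mM rests on qualitative observations.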